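Planning replicates for enzyme constants

Sorbitol is put into organ baths to adjust osmolarity while lymphatic contractions are counted. Unfortunately, it slows the contractions itself, possibly through being metabolised. Every control vessel is affected, so testing more vessels cannot recover the normal rate.

Ammonium acetate is used to carry proteins into a mass spectrometer. When iron-sulfur cluster assembly runs in it, the reaction lags, perhaps because acetate competes for iron or a substrate site. Both additives are concentrated enough to bias every repeat alike.

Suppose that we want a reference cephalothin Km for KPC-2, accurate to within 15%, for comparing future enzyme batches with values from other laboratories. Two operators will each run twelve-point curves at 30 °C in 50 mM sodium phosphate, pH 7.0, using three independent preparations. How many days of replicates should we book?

Operators, preparations and days all vary in this design, but the dominant solute never does. Phosphate, like the sorbitol and acetate, will push all the results one way. Extra days would narrow the error bars around an inflated Km, and we might blame our enzyme for disagreeing with values obtained in other buffers.

Phosphate inhibits KPC-2 competitively, with a Ki of about 7 mM. At 50 mM, Km and inhibitor IC50 values are severalfold too high, so settle the buffer before the booking.

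1. Prepare 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, at pH 7.0 at the assay temperature.
2. Keep phosphate carried over from stocks below 0.5 mM.
3. Run curves at 10, 30 and 100 mM buffer, equalising ionic strength with NaCl. Rising Km with steady kcat indicates competition, so choose a concentration well below the fitted Ki.
4. Calculate the replicates needed from three pilot days in that buffer.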